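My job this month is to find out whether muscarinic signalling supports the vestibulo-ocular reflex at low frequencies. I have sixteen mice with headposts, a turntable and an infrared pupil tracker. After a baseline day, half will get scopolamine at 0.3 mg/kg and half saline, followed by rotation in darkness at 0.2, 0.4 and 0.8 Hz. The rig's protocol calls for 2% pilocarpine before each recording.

What will the injection do to the iris? Scopolamine reaches the sphincter and occupies the receptors pilocarpine needs. I should expect dilation within minutes, lasting the whole session, and poor tracking in precisely the group I care about. Carbachol needs those receptors too.

The other muscle is still available. Brimonidine lowers noradrenaline release onto the dilator, so I will order Combigan, which is brimonidine 0.2%/timolol 0.5%, and use it alongside pilocarpine. All sixteen mice get both, starting on baseline day. Treating only the scopolamine group would confound drops with drug.

My starting schedule is unvalidated and needs a pilot under scopolamine in the dark. I will give 1–2 μL of Combigan at injection and 1–2 μL of pilocarpine five minutes later, blot after each, and record about 15 minutes after that. I want to finish within 90 minutes of injecting.

Absorbed brimonidine could lower gain through drowsiness, so I will check the combination against pilocarpine alone in saline mice. I will also log pupil diameters to correct the calibration.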